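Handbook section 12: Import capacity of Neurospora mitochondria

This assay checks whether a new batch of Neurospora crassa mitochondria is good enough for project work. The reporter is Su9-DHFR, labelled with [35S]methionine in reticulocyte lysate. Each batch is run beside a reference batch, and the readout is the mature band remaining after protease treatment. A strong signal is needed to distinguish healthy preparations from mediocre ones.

1. Use the reporter in its original, undiluted lysate. Do not routinely precipitate it with ammonium sulfate and redissolve it in urea. Although this unfolds DHFR, it can weaken import driven by strong presequences, probably by separating them from cytosolic targeting factors.
2. Equilibrate 50 µg of mitochondria in import buffer with 2 mM ATP and 2 mM NADH at the assay temperature, so that uptake can begin immediately.
3. Add lysate last, to 1% by volume, and mix promptly. A diluted master mix gives the precursor time to aggregate.
4. Stop every reaction at the same elapsed time by tenfold dilution in ice-cold isotonic buffer, so that batches are comparable.
5. Treat with proteinase K at 100 µg/ml for 30 minutes on ice. Run an uncoupled control, because folded DHFR may survive without being imported.
6. When establishing the assay, split one translation and test it with and without denaturation. The guidance comes from yeast mitochondria and needs confirming in Neurospora. Keep the preparation with the larger absolute protected signal, since that includes any losses during precipitation.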